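A neuroscientist would naturally assume that a tracer designed to enter genetically marked neurons enters no others. Yet nearby unmarked cells take it up and masquerade as connected partners, probably because they make traces of its entry receptor. Animals lacking the genetic marker reveal this background.

Likewise, a plasmid built for T7 RNA polymerase ought to be silent in bacteria without that enzyme. It can nevertheless yield more of a scarce protein than the cell normally contains, possibly through the host's polymerase. In both cases, "off" leaves enough to matter.

**Worked case**

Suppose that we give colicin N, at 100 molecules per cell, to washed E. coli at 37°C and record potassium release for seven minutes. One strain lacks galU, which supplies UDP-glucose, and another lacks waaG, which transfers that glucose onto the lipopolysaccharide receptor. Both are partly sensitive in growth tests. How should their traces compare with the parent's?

One deletion acts indirectly, and indirect blocks can let through enough material to drive a sensitive response. Residual glucose-bearing receptor would correspond to the stray tracer receptor or unexpected protein. With a million lipopolysaccharide molecules per cell, a small fraction probably suffices, making glucose seem irrelevant.

In fact, ΔgalU releases potassium almost as fast as the parent, whereas ΔwaaG releases none. Growth can thus overstate or understate efflux sensitivity. Use a transferase deletion as the negative control, preferably ΔwaaF, which resists in both assays, and verify in three independent efflux runs that it matches untreated cells.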